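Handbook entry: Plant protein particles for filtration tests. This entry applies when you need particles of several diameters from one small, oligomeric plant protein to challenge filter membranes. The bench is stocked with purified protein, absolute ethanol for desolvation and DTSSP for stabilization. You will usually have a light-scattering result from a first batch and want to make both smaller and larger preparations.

Make the smallest grade by forming particles without DTSSP and fixing them afterward in buffer. Crosslinker present during ethanol addition can promote growth, probably by bridging crowded clusters, so adding extra to arrest growth may backfire.

1. Add four volumes of ethanol at 1 mL/min to about 1 mL of stirred protein at 3 mg/mL. Without crosslinker, contacts can remain reversible.
2. Spin at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer, because amines consume DTSSP.
3. Stabilize with 5 mM DTSSP for one hour at 4 °C. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes, then wash.
4. Measure recovery, since unfixed particles may dissolve. If they do, include the minimum early dose that preserves them.
5. For larger grades, titrate DTSSP during desolvation at the same ethanol ratio, so that only one variable changes.
6. Size replicates in one buffer against the smallest grade. Support comes from a single protein, so each new one needs calibration.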